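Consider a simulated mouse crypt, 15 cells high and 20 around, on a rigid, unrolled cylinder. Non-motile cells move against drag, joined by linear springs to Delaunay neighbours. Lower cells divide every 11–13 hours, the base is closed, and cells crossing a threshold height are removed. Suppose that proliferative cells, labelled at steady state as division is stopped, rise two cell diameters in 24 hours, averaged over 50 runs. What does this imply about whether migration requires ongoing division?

With drag and no active motility, a cell moves only while the spring forces on it are unbalanced. Steady proliferation packs the lower crypt more tightly than the springs' rest length, creating a pressure gradient towards the top. Stopping division leaves that compression in place. Because the base is closed, the tissue expands upwards, slowing as the stored energy dissipates.

One concern is that the model's construction produces the movement. A rigid surface prevents buckling and so may increase the upward displacement, but it supplies no upward force. Delaunay neighbour changes cause local rearrangements, which are unlikely to give a coherent two-diameter drift across 50 runs without a pressure gradient. Removal at the top provides a free boundary, as shedding does in tissue. It could pull cells upwards if the remaining springs were under tension, but deleting cells at a fixed height leaves no attachment above them to pull against. These choices can affect the distance without accounting for the movement itself.

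The size is also reasonable. A cell starting five diameters above the base rises two if the column beneath it lengthens by 40%, which is plausible for soft, crowded cells.

The result therefore shows that, in this model, migration does not require ongoing division. Passive relaxation of compression built up by earlier divisions is sufficient, although the movement will fade as that compression is spent. Continued migration after a mitotic block in a real crypt would thus not, by itself, demonstrate active motility or rule out mitotic pressure as the original driver.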